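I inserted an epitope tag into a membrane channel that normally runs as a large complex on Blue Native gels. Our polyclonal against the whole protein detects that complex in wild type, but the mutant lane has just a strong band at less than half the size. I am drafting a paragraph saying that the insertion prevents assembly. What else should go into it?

A native blot band appears when antibodies reach their epitopes on a largely folded complex. Polyclonal sera often depend on a few dominant epitopes, and if your insertion disrupts some while subunit packing conceals others, the complex can go unseen beside a bright smaller species. For now, write only that it was not detected.

Check that the mutant reaches the membrane and is solubilized. Then do the two decisive experiments.

First, split one extract between two native blots, one for the polyclonal and one for an anti-tag antibody. Load untagged wild type, a null if you have one, and a functional construct tagged elsewhere. Try several concentrations and exposures, since native detection may need much more antibody.

Second, measure conductance and cellular transport, as the tag may be inaccessible too.

A specific large band with either probe shows that some complex forms. Activity without it suggests a masked, scarce or detergent-sensitive complex, or an active smaller form. Write “impaired assembly or stability” only if both probes detect just smaller species and function changes correspondingly.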